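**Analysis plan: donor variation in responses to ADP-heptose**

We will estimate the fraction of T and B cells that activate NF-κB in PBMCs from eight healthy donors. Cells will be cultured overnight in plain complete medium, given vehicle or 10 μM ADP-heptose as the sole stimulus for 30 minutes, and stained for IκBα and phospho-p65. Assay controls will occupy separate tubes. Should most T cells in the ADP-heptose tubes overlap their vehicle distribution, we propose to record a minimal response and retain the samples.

That interpretation is appropriate. A large unshifted T cell population would be a warning after 30 minutes of 50 nM PMA, which activates essentially all T and B cells in such cultures. In that case, the absence of ionomycin would not explain it. Our test tubes, however, contain only ADP-heptose, and the cells receive no IFN-γ beforehand. This ligand activates very few unprimed T cells, whereas B cells respond without priming. Mostly unshifted T cells are therefore the expected outcome.

The analysis will proceed in the standard way.

1. T and B cells will be gated by CD3 and CD20, respectively.
2. Each run will be accepted when its separate PMA-only control shifts essentially all cells in both gates.
3. An IκBα-low, phospho-p65-high region will be defined from each donor's vehicle sample for each lineage.
4. The response will be the percentage in that region with ADP-heptose minus the percentage with vehicle.

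We will keep low T cell values from all accepted runs and report them as minimal responses of unprimed T cells at this dose and time.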